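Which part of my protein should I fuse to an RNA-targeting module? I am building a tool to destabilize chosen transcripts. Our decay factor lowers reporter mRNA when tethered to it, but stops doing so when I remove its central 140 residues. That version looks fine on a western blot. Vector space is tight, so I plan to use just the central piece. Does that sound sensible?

A large internal deletion can silence an activity located in the untouched sequence next door, even when the blot looks normal. You could therefore package the wrong piece.

Tether the central piece alone, and also fragments lacking it. Then scan that region and both flanks with gapless deletions of 10 to 25 residues. Wherever decay is lost, substitute unrelated sequence of the same length. If decay returns, that stretch probably just provides spacing. Build your tool from the smallest active fragment, checking that it contains the sequence required in the full protein.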